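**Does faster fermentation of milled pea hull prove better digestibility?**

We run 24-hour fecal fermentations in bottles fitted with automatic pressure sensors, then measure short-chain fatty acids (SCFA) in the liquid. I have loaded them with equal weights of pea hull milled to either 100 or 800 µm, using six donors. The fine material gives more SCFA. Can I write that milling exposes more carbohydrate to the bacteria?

**Best answer**

First run bottles containing particles nobody can eat. Glass beads can modestly increase SCFA, small ones most, even after 24 hours in 5% glucose. Milling therefore changes a possible physical stimulus along with carbohydrate exposure.

Use washed 100 and 800 µm beads at several loadings from zero to 250 mg/mL, with your six donors. Crucially, give all these bottles, including the bead-free ones, the same dissolved sugar. Starving bacteria make too little SCFA to reveal anything. Try 5% glucose and a level giving roughly your hull's yield.

Fit SCFA ~ bead size + bead mass + (1 | donor), looking for increases with greater mass and smaller diameter. Then compare the fine-minus-coarse gaps for beads and hull at similar surface area, taking sphere area as 6 × mass / (density × diameter). Any subtraction is rough, since shape, chemistry and carbon supply differ.

Glass can release alkali, so check pH in live and sterile bottles and try another material. Labs disagree about the bead effect, so measure it in your own bottles.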